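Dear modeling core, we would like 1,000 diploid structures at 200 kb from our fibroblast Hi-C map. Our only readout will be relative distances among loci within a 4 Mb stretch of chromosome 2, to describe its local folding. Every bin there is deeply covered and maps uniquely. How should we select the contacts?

Patchy coverage is the commonest concern in a small region, and your bins are free of it. Selecting contacts does mean drawing a line, and a line can erase a whole class of faint but real signals. That matters if the readout relies on them. Nuclear positions rely on rare contacts between chromosomes, which the usual 1% cutoff removes.

Your distances, though, all lie within one short stretch of one chromosome. They are constrained mainly by the frequent contacts within that stretch, which the standard selection retains, wherever the region ends up in the nucleus.

We will therefore use our ordinary settings, including the 1% interchromosomal cutoff, optimize to convergence, and send you the distance distributions.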